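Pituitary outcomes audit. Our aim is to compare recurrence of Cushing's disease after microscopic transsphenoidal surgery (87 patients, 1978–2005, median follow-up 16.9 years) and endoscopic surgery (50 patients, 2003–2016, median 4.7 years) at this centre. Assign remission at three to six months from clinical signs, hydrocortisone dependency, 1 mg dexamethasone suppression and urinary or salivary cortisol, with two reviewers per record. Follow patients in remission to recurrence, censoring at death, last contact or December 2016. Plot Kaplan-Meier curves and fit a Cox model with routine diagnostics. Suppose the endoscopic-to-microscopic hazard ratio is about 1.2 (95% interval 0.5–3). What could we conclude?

If this comparison misled you despite agreeing reviewers and clean diagnostics, I would look first at how recurrence was dated. Technique is almost interchangeable with calendar era here, and your reviewers can only assess tests that were ordered. Late-night salivary cortisol and closer surveillance can reveal relapse earlier than symptoms or urinary cortisol, making endoscopy look worse. Conversely, stricter recent remission testing could remove patients who would once have counted as early recurrences. These effects, along with changes in imaging and referral, could plausibly explain a ratio of 1.2. However, they would need to shift the estimate roughly twofold or more before an interval this wide excluded 1, and nothing given suggests a net bias that large.

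The unequal follow-up is the other concern, since Cushing's disease can recur after a decade or more. It would badly distort crude recurrence percentages, but Kaplan-Meier and Cox methods compare patients at the same time since remission. Much of the endoscopic censoring will simply reflect the closing date, which is relatively benign. The remaining limitation is scope: the hazard ratio draws on the years when both groups still have patients at risk, and a satisfactory proportional hazards check cannot extend it beyond them.

You could conclude that the audit found no clear difference in recurrence among patients who achieved remission, with data compatible with anything from half to three times the hazard after endoscopy. That is too imprecise to establish equivalence or favour either operation. Report it as a comparison of two treatment eras at one centre, applying mainly to roughly the first five to ten years. Show numbers at risk and five-year recurrence estimates with intervals, and give the initial remission rates alongside them, since patients whose surgery failed never enter this analysis.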